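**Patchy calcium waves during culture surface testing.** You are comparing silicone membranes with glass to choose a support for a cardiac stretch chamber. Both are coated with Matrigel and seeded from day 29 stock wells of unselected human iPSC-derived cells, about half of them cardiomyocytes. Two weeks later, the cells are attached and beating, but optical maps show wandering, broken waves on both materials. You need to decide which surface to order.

**Likely cause.** Such maps arise when beating clusters are linked by too few electrical pathways. Unselected cardiac cultures tend to reassemble this way if dissociated after about day 20. Failure on glass as well as silicone points towards the shared cell preparation, so changing materials is unlikely to help.

**Remedy.** Stop seeding from aged stock wells.

1. Have the surfaces ready for days 12-18 of a new differentiation, and seed them all on one day after coordinated beating starts.
2. Use about 5 minutes of TrypLE at 37°C, then plate on Matrigel in RPMI/B27 with 10 µM Y-27632.
3. Do all remaining ageing on those surfaces, allowing at least 10 days. Retain undissociated wells for reference.

**Verification.** The glass samples should show continuous wavefronts and 1:1 capture at both 60 and 100 bpm, without separate islands on amplitude maps. Compare their velocity with the reference wells before judging the silicone.

**Limits.** This window has little testing across lines or materials. Confirm it by seeding on days 14, 18 and 24 and mapping at one age.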